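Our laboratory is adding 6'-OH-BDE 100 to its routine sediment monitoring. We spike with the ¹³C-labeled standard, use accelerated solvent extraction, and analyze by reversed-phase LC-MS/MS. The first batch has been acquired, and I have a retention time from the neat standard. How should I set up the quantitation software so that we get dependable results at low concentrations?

A narrow window around that retention time could produce false nondetects. Some analyte and some label become an unidentified OH-pentaBDE that emerges shortly before the parent, and your extraction makes more of it than neat standards suggest.

Widen the window to capture both, using an extracted spike as your guide. Let the labeled signals position the pair in every injection, since matrix moves them. Keep native peaks that align and have the confirmation transition. Throughout the batch, total parent and product within each channel before taking native over labeled. Report spike recoveries, because correction may remain incomplete.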